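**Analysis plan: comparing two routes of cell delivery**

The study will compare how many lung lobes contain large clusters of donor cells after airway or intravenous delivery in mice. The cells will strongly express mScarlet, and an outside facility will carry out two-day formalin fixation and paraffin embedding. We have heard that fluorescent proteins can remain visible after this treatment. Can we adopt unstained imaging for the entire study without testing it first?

No, a small check must come first. Survival is known for strongly expressed mScarlet and TagGFP2 in vaccinia-infected mouse lung, but experience is mixed across laboratories, and well-expressed reporters can lose most or all of their fluorescence. Unnoticed loss would make occupied lobes look empty and undermine the comparison of routes. The check is worthwhile because success would spare most slides an overnight incubation.

The facility will process a lung known to contain labelled cells and a reporter-negative lung with similar injury, using the study's exact schedule. We will cut adjacent 5 μm sections from the positive block and immunostain one. Its partner and the negative will be handled as follows.

1. Wax will be brought just to melting on a plate at about 60°C.
2. Where it persists, we will try two rounds of xylene lasting 3 minutes each, watching for signal loss on a spare.
3. Rehydration will use 95% ethanol, then 75% ethanol, then distilled water, each for about 3 minutes.
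4. Sections will go straight into aqueous DAPI antifade. There will be no blocking, antibody or heat retrieval, as retrieval could extinguish remaining signal.
5. Lobes will be identified by DAPI on a widefield instrument. One exposure, slightly below saturation in the brightest donor cells, will serve for sample and control.

Direct imaging passes if cell-shaped red signal is clearly above equivalent control structures and reproduces the stained distribution. Objects that also fluoresce green will be treated as likely autofluorescence. If many stained cells go undetected, the study will use antibodies. If neither section shows cells, we will investigate expression and the antibody before continuing. Any later count of dim individual cells will require immunostaining regardless.

We will adopt unstained imaging only after a pass, and will stain a saved adjacent section before scoring any faint, uncertain or blank lobe.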